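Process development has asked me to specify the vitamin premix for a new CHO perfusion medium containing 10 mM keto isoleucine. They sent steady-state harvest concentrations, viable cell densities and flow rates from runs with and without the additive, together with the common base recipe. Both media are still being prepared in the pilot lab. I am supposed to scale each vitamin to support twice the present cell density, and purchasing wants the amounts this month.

The premix depends on true consumption, and the recipe cannot tell me what the cells received. Keto isoleucine at this level can deplete riboflavin by something like two thirds before feeding. If I take recipe minus harvest as consumption, I will include that loss and then double it along with the cells.

1. I will get riboflavin measured in each finished medium before doing any scaling. A labeled internal standard will separate real depletion from ion suppression. I will record pH, osmolality and keto acid concentration too. The rough size of the loss has little support and may not apply to our formulation.

2. I will hold both media without cells under our storage, feed and culture conditions. Repeated assays will give me acceptable hold times, the concentration reaching the reactor, Cin, and an estimate of the chemical loss rate inside it, r.

3. I will calculate q = [D × (Cin − Cout) − r]/Xv for each culture, where D is perfusion rate, Cout is harvest concentration and Xv is viable density. If today's media were handled differently from the earlier ones, I need new paired inlet and harvest samples.

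4. If riboflavin differs beyond assay variability, I will request a supplemented run with it restored. Cells on a short supply may behave differently, and I should size the premix from adequately fed ones.

5. I will set the required inlet to Ctarget + (q × Xnew + r)/D, using the desired residual concentration, the new density and the planned perfusion rate.

6. I will make a trial batch and check that it delivers that concentration throughout use. If it falls short, I can try more riboflavin or a separate keto acid feed, verifying either by assay.

Thiamine should need only ordinary scaling. It forms adducts at culture temperature while its own level stays essentially intact, so adduct peaks alone would not justify buying extra.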